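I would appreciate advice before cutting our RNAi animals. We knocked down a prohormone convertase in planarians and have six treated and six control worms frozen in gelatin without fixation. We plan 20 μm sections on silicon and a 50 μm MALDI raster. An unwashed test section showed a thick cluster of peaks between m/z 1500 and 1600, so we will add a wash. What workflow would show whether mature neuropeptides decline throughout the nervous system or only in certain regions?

Your most consequential choice is how to dry the sections after washing. Use a critical point dryer, which many microscopy and microfabrication facilities own. Washed planarian sections can break up under nitrogen or in a desiccator, and at 50 μm the gaps could pass for regional peptide loss. Capillary forces at the evaporating surface are the likely reason, so slower evaporation will not solve it. Taking CO₂ through its supercritical state removes that surface while leaving neuropeptides measurable where they belong.

Treat both groups identically, as follows.

1. Take a reference picture of each mounted section.
2. Give it 10 s in ice-cold 150 mM ammonium acetate, followed directly by 30 s in pure isopropanol.
3. Place it in the dryer under about 10 ml of isopropanol, or whatever covers it. Work beside the machine, because drying during transfer defeats the purpose.
4. Feed in bone-dry liquid CO₂ at low flow for 90 s and normal flow for 30 s.
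5. Flush with liquid CO₂ for 4 min. Machines differ, so continue if isopropanol remains.
6. Maintain more than 1200 psi and 31 °C for 4 min.
7. Let the pressure fall slowly to 550 psi, with enough heat to stop CO₂ condensing. Vent and take another picture.
8. Apply α-cyano-4-hydroxycinnamic acid by sublimation, aiming for 0.2 mg/cm².
9. Promote extraction in a humidity chamber holding 1 ml of 5% acetic acid at 85 °C for 225 s, then image.

Practice on spare controls, since the improvement is known only qualitatively and peptide recovery is unmeasured. The interfering cluster should vanish, and known neuropeptides should coincide with the ganglia in nuclear-stained sections. Some tissue may still detach, so use your paired pictures to exclude damaged areas. Interpret a local decline as a knockdown effect only where the tissue is intact and the pattern repeats across animals.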